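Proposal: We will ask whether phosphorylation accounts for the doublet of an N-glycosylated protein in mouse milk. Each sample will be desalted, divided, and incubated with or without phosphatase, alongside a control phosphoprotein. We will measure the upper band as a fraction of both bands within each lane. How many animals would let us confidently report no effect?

Review: Uneven loading would ordinarily be a concern, but your within-lane ratio cancels it. More important is that every replicate tests one modification in the presence of another. If the second hides the first, perhaps by covering it or blurring its effect on migration, repetition just reproduces the error.

Every mouse will supply glycosylated protein, so you might obtain a tight confidence interval around zero and wrongly reject phosphorylation, with the control shifting every time.

Doublets that persist after either phosphatase or PNGase F can collapse after both. Evidence for this is thin and may not extend to milk, so run a pilot before fixing animal numbers. Divide one denatured sample among mock, each single enzyme, and PNGase F followed by phosphatase, keeping buffers and incubations identical. If only the double digest merges the bands, without loss of signal, use deglycosylated material throughout. In either case, base your sample size, and any negative claim, on the paired comparison of PNGase F alone with both enzymes.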